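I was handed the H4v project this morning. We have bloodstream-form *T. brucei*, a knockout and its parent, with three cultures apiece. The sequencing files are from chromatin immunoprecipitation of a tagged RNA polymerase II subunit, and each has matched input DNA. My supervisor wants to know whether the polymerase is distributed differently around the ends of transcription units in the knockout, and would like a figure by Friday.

Do I need to order any more libraries? I would think hard about that if our evidence were antisense RNA. The widespread rise after H4v loss shows up with rRNA depletion and hardly at all with oligo(dT) selection, while the local peaks after J loss behave the opposite way. A flat profile from just one RNA preparation can therefore mislead.

But these reads come from immunoprecipitated DNA. Whether a transcript has a tail has no bearing on their recovery, so the standard ChIP analysis will do.

I'll align the reads, filter ambiguous mappings, and scale each library for depth. Then I'll calculate enrichment over matched input in windows along the chromosomes, line up the units at their annotated ends, and compare knockout with parent across replicates. I'll plot convergent and head-to-tail junctions separately, since a nearby start site brings its own polymerase signal.

The legend will describe the result as polymerase occupancy, because ChIP doesn't tell me the direction of travel. That answers the question I was given, and I can start today.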